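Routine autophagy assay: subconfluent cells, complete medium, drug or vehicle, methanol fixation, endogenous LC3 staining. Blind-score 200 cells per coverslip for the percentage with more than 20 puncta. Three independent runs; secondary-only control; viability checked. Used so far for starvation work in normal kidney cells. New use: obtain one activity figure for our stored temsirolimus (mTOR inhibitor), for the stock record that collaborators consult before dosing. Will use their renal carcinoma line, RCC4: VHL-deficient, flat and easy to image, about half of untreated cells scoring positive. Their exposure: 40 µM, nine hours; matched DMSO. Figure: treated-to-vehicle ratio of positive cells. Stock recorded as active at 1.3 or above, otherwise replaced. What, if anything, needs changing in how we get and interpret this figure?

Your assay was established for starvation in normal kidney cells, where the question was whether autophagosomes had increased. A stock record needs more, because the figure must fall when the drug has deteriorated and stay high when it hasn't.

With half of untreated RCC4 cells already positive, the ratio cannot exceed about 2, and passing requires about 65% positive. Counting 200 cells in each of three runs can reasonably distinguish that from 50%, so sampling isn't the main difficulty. What needs asking is whether good drug would raise the count at all. Half your cells are already rich in autophagosomes, and each punctum lasts only until a lysosome degrades it. If mTOR inhibition hastens that disposal more than it boosts production, positive cells will slip below 20 puncta even while autophagy increases.

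Logic gets me as far as that possibility, but gives neither the direction nor the size of the change. Those have to be measured, and the little experimental evidence there is in these cells suggests that about nine hours of high-dose temsirolimus tends to deplete puncta, an effect that chloroquine prevents. A set of coverslips treated with fresh drug, with and without chloroquine, would show whether your culture behaves that way. You could otherwise throw out a sound stock precisely because it worked.

I would abandon the 1.3 cutoff and base the record on a signal whose direction is clear. Treat RCC4 with stored drug, fresh drug or matched DMSO, and blot for phospho-S6 relative to total S6 across three runs. Record the percentage suppression, and keep the stock if it matches the fresh material. Tell your collaborators that this confirms activity at their dose without establishing full potency, because 40 µM far exceeds what mTORC1 inhibition requires.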